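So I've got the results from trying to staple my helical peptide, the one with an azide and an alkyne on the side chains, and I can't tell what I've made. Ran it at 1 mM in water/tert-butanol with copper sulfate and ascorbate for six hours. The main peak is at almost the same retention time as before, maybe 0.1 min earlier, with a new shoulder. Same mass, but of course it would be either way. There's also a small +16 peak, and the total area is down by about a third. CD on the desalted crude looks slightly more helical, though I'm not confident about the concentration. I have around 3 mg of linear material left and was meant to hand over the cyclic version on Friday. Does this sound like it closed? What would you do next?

My best bet is that it partly closed, with the main peak still linear and the shoulder possibly your product. However, the two forms can co-elute, and neither a 0.1 min shift nor CD at an uncertain concentration settles it.

Hold on to the 3 mg and test the crude today. Treat a desalted aliquot with 20 to 50 mM TCEP at pH 7 to 8 for two hours at 37°C, alongside linear peptide, and run LC-MS on a shallow gradient. Free azide reduces to the amine, losing 26 Da, while the triazole is unchanged. If the control converts fully, whatever survives at the original monomer mass is your cyclic peptide.

I'd consider three problems, in this order:

- The catalyst probably died early, especially without a ligand or degassing. Plenty of the minus 26 product would confirm incomplete closure.
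- Oligomers or precipitation could explain the missing third, as 1 mM is high for cyclization. Dissolve any pellet in DMSO, and check late peaks for half-spaced isotopes, since a dimer can share the monomer's m/z.
- The +16 is almost certainly oxidation from copper, ascorbate and air, typically at Met, His or Trp. A ligand and oxygen exclusion should reduce it.

If it's mostly closed, purify what you have. Otherwise, try 0.3 mg at 0.1 to 0.2 mM in degassed water/tert-butanol under nitrogen, with 0.5 mM copper sulfate premixed with 2.5 mM THPTA, then 5 mM fresh ascorbate. Check at one and three hours with the TCEP test, quenching with EDTA. If it works, run 2 mg and purify promptly, keeping the rest in reserve. If dimers persist, add the peptide slowly to the catalyst over a few hours.

Friday is plausible, but warn the recipient now, and retest the purified fraction before handing it over. If it still won't close, the fallback is resynthesis and cyclization on low-loading resin, which would need more time.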